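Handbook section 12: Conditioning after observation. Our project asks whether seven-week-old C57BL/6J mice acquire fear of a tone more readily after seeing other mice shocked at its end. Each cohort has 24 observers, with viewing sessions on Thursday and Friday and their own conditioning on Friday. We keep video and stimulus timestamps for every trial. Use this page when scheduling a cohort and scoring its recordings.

An observer's freezing reflects its recent housing as well as what it watched. Isolation from just 24 hours before observation weakens subsequent acquisition in this strain.

1. House observers in stable fours, apart from demonstrators, for two to four weeks to establish familiarity.
2. Move intact groups into clean cages on Wednesday. Splitting them to heighten social interest costs learning.
3. Give five minutes in the chamber and one unsignaled shock (0.5 mA, two seconds), because the effect was established with priming.
4. Each day, show two demonstrators receiving ten pairings. Keep waiting mice outside, since distress calls can teach fear.
5. Reunite cagemates on Thursday night, because isolation between sessions may also matter.
6. After Friday's viewing, hold observers alone for only about 15 minutes, then give five tones and five pairings.
7. Calculate 100 × seconds immobile / seconds scored, excluding shocks. Trials 1–6 precede any paired shock and measure social fear, while trials 7–10 measure direct acquisition.
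8. Include identically housed and primed controls watching tone-only or unpaired sessions, to identify associative learning.

The housing evidence is thin. Check it by crossing housing with observation.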